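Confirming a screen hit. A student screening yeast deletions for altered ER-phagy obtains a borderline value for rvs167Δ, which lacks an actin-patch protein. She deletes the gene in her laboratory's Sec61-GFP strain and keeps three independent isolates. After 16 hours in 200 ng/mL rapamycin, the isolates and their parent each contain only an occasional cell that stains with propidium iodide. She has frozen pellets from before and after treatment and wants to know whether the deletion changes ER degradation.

The staining was done on newly made knockouts after the full treatment, and it shows that they survive. The student can use her overnight pellets.

Survival matters because a library strain with a severe actin-patch defect may owe its health to suppressors selected during passaging. A remake lacks that protection and can die extensively in rapamycin, making reporter cleavage uninterpretable. Such genes, END3 among them, call for acute depletion and an early readout. Here the fresh isolates tolerate treatment as well as their parent, so changing methods would sacrifice a direct measure of degradation for no benefit.

She should blot both time points with an antibody against GFP, keeping the signals within the linear range. For each lane, she divides free GFP by the sum of free GFP and Sec61-GFP, then normalizes to the treated parent. If cleavage is reduced, a Pho8Δ60 assay will show whether bulk autophagy is also affected. A normal value would be unsurprising, since Rvs167 is dispensable for ER-phagy despite its role in endocytosis.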